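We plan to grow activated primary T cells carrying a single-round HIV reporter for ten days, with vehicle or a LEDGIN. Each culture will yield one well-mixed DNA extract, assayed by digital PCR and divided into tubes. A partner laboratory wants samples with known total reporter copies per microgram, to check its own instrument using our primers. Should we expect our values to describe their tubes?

Leftover unintegrated DNA might worry people, but you both want total copies, so it belongs in the count.

Ten days of growth does let cells with a lighter load take over. Reporter-expressing T cells appear to be outgrown while silent proviruses persist, which can flatten or invert a LEDGIN's integration curve. Measuring inhibition would require Alu-LTR qPCR around day 3, repeated around day 7. But that error arises only when late counts stand in for earlier events. Yours describe the very extract being shipped, and any selection ends at lysis.

Expect agreement within measurement error, whichever culture has more copies. Harvest on day 10, assay each extract, and label its tubes with that value.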